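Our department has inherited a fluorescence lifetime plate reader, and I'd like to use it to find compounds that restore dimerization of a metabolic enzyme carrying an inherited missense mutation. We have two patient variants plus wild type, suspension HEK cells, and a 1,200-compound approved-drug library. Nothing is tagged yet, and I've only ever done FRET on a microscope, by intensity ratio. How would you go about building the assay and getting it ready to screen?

I'd build a live-cell donor lifetime assay, first establishing that the variants give less FRET than wild type, since that gap is your screening window.

1. Fuse mEGFP and mCherry to either end of wild type. Test all four pairings at donor:acceptor DNA ratios of 1:1 to 1:5, keeping the best that retains enzyme activity.
2. Make both variants, each with a donor-only control. Even a mutation far from the tag can sometimes shift the donor's lifetime, faking or hiding a window. So calculate efficiency as 1 − τDA/τD from each protein's own amplitude-weighted lifetimes with (τDA) and without (τD) acceptor. Compare at matched expression, since an unstable mutant can mimic poor dimerization.
3. Start with about 50,000 washed cells in 50 µL per well in black 384-well plates, aiming for signal at least 20 times that of untransfected cells.
4. Run mutant and wild-type plates with DMSO on three days, aiming for Z′ above 0.5 on those efficiencies. Make stable pools if transfection varies too much.
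5. Screen at 10 µM in duplicate, about eight plates per variant, with controls on each. Read at two hours and after overnight treatment in medium, since folding rescue may require new synthesis.
6. Counterscreen the same variant's donor-only cells and flag intensity changes, because fluorescent drugs readily fake lifetime hits.
7. Confirm with fresh compound, dose responses, and activity and native gels on untagged enzyme.

Unlike intensity ratios, lifetime needs no bleed-through correction with a clean donor filter, and rescue simply shortens it. If no tag arrangement gives a usable window, try split luciferase.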